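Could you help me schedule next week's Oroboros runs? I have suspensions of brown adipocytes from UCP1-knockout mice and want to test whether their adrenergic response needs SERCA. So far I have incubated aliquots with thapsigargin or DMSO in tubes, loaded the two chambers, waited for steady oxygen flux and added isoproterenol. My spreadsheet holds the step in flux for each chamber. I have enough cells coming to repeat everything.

Move the thapsigargin addition into the chamber. The drug can increase resting flux, and incubating in tubes lets that happen unseen. Cells that start higher and reach the normal peak then give a short step that looks like inhibition.

1. Load matched, untreated aliquots in medium with glucose and 2% fatty-acid-free albumin, and record steady flux, B.
2. Add 5 μM thapsigargin to one chamber and DMSO to the other. Follow them for about an hour to obtain D, reoxygenating as needed.
3. Give both 100 nM isoproterenol and record maximal flux, P.
4. Add oligomycin to test ATP linkage, followed by antimycin A.
5. Average across preparations and compute 1 − (P − B)thapsigargin / (P − B)DMSO.

Consider SERCA involved only if P − B drops and the cells remain intact. A drop confined to P − D is explained by the higher resting flux, which your existing step sizes cannot reveal.

Reserve an aliquot for FCCP to check headroom. Since albumin may bind thapsigargin, back up a negative result with 20 μM BAPTA-AM.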